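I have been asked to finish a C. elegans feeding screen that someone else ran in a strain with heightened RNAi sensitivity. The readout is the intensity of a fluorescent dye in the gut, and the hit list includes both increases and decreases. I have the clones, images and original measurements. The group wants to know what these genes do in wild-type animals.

It is tempting to treat wild type as a quieter version of the screening strain. Many hits should indeed shrink, since knockdown is weaker and they were selected for looking extreme. But that reasoning permits sign changes only near zero, and I would end up discarding a strong opposite result as noise. I need to predict a handful of reversals as their own class.

I can see two possible causes. Enhanced RNAi reaches resistant tissues such as neurons, where a gene may oppose its role elsewhere. Partial and severe depletion might also act oppositely within one tissue, so I cannot exempt gut-specific genes.

1. I will retest both strains side by side at matched stages, use two-sided tests, and keep results that contradict the screen.
2. I will include controls expected to act alike in both strains. For gut granule staining, pgp-2 and glo-3 knockdowns should lower the signal.
3. I will calculate log2(knockdown signal / that strain's empty-vector signal) and plot wild type against the enhanced strain, drawing the identity line and both zero axes. Correlation alone could conceal flips.
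4. I will label hits retained, weakened, unresolved or reversed. A reversal requires confidence intervals on opposite sides of zero, followed by independent confirmation.
5. I will examine images of reversed hits for arrest, small size or gut damage, which could change uptake indirectly.
6. I will feed the enhanced strain RNAi bacteria diluted with empty-vector bacteria. Recovering the wild-type direction would point to depth. Failing that, I will compare gut-restricted and neuronal knockdown.
7. I will check a mutant allele or tissue-specific rescue before calling any reversed gene a positive or negative regulator.

I will budget for roughly one reversal in twenty hits, possibly more. The evidence is thin, neither mechanism is proven, and these checks are not a validated protocol. Batch effects or the enhancer mutation's own physiology could also contribute.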